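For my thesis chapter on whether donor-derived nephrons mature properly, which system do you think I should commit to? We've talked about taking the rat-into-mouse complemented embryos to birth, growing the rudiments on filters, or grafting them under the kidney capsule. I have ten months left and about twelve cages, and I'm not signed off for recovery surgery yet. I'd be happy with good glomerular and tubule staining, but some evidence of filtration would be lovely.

I'd commit to collecting at E13.5 and growing the rudiments on filters. Kidney rescue seems to need roughly 30 to 40% rat cells in the tail, and such embryos tend to die by about E14.5, probably from heart defects. Waiting for birth could lose every rescue.

The main risk is yield, because rescue is inefficient. Those figures are approximate and apply to Osr1-null hosts (Sall1-null hosts may not rescue at all), so genotype every embryo and check kidney number against tail chimerism by flow cytometry. Give it three months, aiming eventually for five or six rescued embryos, with stage-matched mouse and rat controls.

Stain for nephrin, podocin, CD31, LTL, megalin and NKCC2 alongside your donor marker, though late markers may be weak. Frame the chapter around early nephron maturation.

- Filter culture needs no recovery surgery. Five to seven days in DMEM with 10% serum gives useful segment staining, but glomeruli stay immature and cannot filter.
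- Capsule grafts of E13.5 rudiments are your best chance of longer maturation and filtration, though unproven for these kidneys. Look for injected fluorescent dextran or albumin uptake in donor proximal tubules. They take two to three weeks, but need immunodeficient hosts and cage space, so I'd add them only if an authorised colleague can operate and your approvals cover it.

Work up the antibodies and cultures on ordinary rat and mouse kidneys now, and stop collecting by month seven to leave time for imaging and writing.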